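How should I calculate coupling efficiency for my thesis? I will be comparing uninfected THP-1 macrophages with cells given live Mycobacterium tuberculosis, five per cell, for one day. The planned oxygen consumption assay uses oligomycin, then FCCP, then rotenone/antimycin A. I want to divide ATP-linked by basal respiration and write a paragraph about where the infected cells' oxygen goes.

Protect your denominator. In these infected cells, FCCP drives the later rotenone/antimycin A reading above baseline, making calculated basal respiration and proton leak negative.

Give each condition matched wells without FCCP, and call their final rate B. Basal respiration is baseline minus B, leak is the post-oligomycin rate minus B, and coupling efficiency is the oligomycin-induced drop divided by that basal value.

You can safely write that prior FCCP inflates the apparent background, but attributing the excess to NADPH oxidase would overreach. Report efficiencies calculated with B.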